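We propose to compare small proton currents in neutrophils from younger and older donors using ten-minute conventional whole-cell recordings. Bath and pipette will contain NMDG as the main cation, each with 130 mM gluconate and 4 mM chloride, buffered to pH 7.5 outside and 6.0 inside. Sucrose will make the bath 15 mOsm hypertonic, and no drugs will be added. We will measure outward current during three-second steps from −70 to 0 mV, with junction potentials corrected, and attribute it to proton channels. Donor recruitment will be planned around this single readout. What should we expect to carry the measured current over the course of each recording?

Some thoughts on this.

With pH 6.0 inside and 7.5 outside, the proton reversal potential is about −87 mV. That gradient should bring the proton channel's activation threshold to around −40 mV, so channels should be closed at −70 mV and open slowly at 0 mV with ample outward driving force. Neutrophils express them well, but small currents are easily contaminated.

My main suspect is the swelling-activated anion conductance, which can develop during prolonged whole-cell dialysis. Gluconate is not perfectly impermeant through it, so replacing chloride wouldn't be sufficient alone. However, the hypertonic bath opposes swelling, and both gluconate and chloride are symmetrical. With junction potentials corrected, each reverses at 0 mV, exactly where the measurement is made. Even if that conductance grew over ten minutes, it would appear in the holding current and contribute almost nothing to the absolute current during the step. Seal leak and nonselective cation currents should likewise reverse near zero, and NMDG leaves potassium channels essentially nothing to carry.

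Could the oxidase interfere? Its electron current is inward, and unstimulated cells dialysed without NADPH should produce very little. Proton depletion can make currents droop during long pulses, but that is chiefly a problem with large currents, and these are small with a buffered pipette solution. Some early settling is likely as the cytoplasm reaches pH 6.0, though the charge carrier would still be protons. Three seconds may not reach steady state, but it gives the same defined measurement in both age groups.

I expect, with good confidence, that protons moving through Hv1 channels will carry the measured outward current throughout each recording. I would go ahead with the protocol and recruitment as planned.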